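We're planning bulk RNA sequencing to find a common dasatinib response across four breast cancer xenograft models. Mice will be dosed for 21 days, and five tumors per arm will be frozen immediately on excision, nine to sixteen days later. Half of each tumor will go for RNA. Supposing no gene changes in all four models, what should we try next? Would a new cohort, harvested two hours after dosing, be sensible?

Best answer. That fallback assumes that a blank result in one assay, well after treatment, means the tissue has returned to normal. Prolonged exposure can leave changes that survive the drug's disappearance from plasma, and they needn't appear in every kind of measurement. You would be counting transcripts for a drug that acts on phosphorylation, and could abandon informative tumors on that basis.

With dasatinib, a course of several weeks can leave Src family kinases, their substrates and other targets underphosphorylated for one to three weeks, even when the models share no differentially expressed genes. Nobody knows why it lasts, and the duration is only roughly known.

So go first to the remaining frozen halves and run phosphotyrosine mass spectrometry. Take loading corrections from the channel medians of the immunoprecipitation supernatant, since centering on phosphopeptides could erase a broad fall. Calculate log2 ratios to each model's own vehicle mean, test across models with Benjamini–Hochberg correction, and run kinase enrichment on the decreases. Hold off ordering mice until you have that answer.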